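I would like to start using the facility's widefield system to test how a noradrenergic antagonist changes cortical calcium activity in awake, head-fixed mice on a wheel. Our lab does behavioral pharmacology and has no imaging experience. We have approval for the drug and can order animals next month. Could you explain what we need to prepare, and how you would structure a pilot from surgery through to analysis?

I'd pilot with six GCaMP mice and two or three GFP-only controls, each receiving drug and vehicle, and allow about eight weeks. Meet the facility first to arrange surgical training, match headplates and confirm violet illumination for hemodynamic correction. Check that your approval covers surgery and head fixation too.

- Order adult Thy1-GCaMP6 mice of a line the facility recommends, plus two for practice, and GFP mice with a similar expression pattern. Systemic AAV is the alternative if none are available, but adds about four weeks.
- Fit a headplate and clear skull cap under isoflurane with analgesia. Allow a week of recovery, then a week of habituation with mock injections.
- Record 15 minutes of baseline and 45 to 60 minutes after your established dose, adjusted for its kinetics. Alternate 470 and 405 nm light at 30 frames per second or more, with synchronized wheel and pupil recordings.
- Counterbalance treatments, blind the operator and allow at least three days of washout.
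- Motion correct, calculate ΔF/F, apply the violet correction and align to the Allen atlas. Compare each mouse's change from baseline under drug and vehicle, using one preselected measure such as running-onset amplitude.

Noradrenergic antagonists can alter both vessels and arousal, and either can mimic a direct cortical effect, so compare rest and speed-matched running separately. Through cleared skull, blood changes alone can produce a fast rise and slow decline at running onset, and violet correction may miss them. Process the GFP mice identically and trust only drug effects that clearly exceed theirs. If their corrected traces aren't flat, ask about a glass window, which can reduce the fast artifact but leaves the slow one. Use the pilot's variability to size the full study.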